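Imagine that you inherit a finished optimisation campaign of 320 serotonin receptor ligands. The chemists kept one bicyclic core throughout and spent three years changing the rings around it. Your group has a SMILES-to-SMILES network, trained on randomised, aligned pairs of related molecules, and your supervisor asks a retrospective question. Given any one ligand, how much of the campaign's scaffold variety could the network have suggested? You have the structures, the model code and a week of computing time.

Your biggest decision is how to spell each molecule. Think about what the network practised. Aligned pairs frequently start identically, and the answer is produced one token at a time from the left. It has probably learned to copy at first and invent afterwards. Canonical spelling often puts an outer ring in that sheltered opening, and scattering start points across the molecule does too. You want the bicycle there.

Begin by finding the bicycle in every ligand with a substructure query. Next, scramble the numbering over and over using RDKit's RenumberAtoms, and write the SMILES with canonical=False. Now read the _smilesAtomOutputOrder property to see where the matched atoms landed. Why not simply root the string in the bicycle? Because the traversal can slip into a side chain before finishing it. Keep a string that opens with the core or, if branches always intrude, one that finishes it soonest. Use one per ligand, since the value of using several is unknown. With sampling, this rewriting alone can multiply recall a few times over.

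Since you have the code, you can also start the decoder with those core tokens in place. Expect a modest further improvement, with no retraining. Look at the prefix to ensure that it captures no substituent and shuts no position you hope to vary. Skip this if core changes are welcome.

Then sample multinomially at temperature 1.2, pruning strings that can no longer become valid. Take thousands of outputs per ligand, because recall may still be climbing at 5,000.

To score a ligand, reduce everything to Bemis–Murcko scaffolds and set its own aside. Recall is distinct known scaffolds found divided by all remaining known scaffolds. Report the mean, and separately the pooled recovery.

Finally, this advice rests on little evidence, and it can hurt with models trained solely on canonical strings. Test a handful of ligands at your intended budget, crossing canonical, random-root, core-first and forced-prefix inputs with sampling and beam search. Commit your week once core retention and recall rise together.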